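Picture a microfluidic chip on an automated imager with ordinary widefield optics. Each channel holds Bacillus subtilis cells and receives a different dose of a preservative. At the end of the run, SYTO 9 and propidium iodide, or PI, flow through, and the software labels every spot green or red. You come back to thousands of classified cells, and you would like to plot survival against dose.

Before you label that axis, ask what makes a spot green. SYTO 9 stains nucleic acids, but it also sticks to the cell's outline, and PI doesn't push it off. Now suppose a damaged cell has lost its nucleic acids, as some apparently do. PI has nothing to stain. You're left with a green hoop, your imager blurs it into a spot, and the software calls it alive. Counting thousands more won't help.

So your green curve shows the most survival there could be among those cells, and your red curve shows the least damage. The exception is heavy PI staining outside intact cells, which spoils both limits.

To get closer, take matching samples and controls to a structured illumination microscope and look inside the green cells. Divide those with filled green, PI-free interiors by all cells, keeping red cells and hoops in the total. That's your intact fraction. For survival, plate samples as well.

Labs haven't all seen the same thing, and the evidence comes mostly from ethanol-treated staphylococci, so check for hoops yourself at each dose.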